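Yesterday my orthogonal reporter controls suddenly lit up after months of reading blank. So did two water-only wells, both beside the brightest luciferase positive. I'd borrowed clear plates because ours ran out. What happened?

Most likely, light from your bright positive leaked through the clear plastic. Water can't make its own signal, so those neighbouring wells point to optical crosstalk.

Repeat in opaque white plates, or transfer the reactions if they're still glowing. If you only have clear ones, remove the positive's contents and reread, or put the controls on a separate plate. Crosstalk will disappear with the source.

If the signal stays with those samples in white wells, suspect splashing or tip carryover, and set up again with fresh reagents, adding the positive last. If only the orthogonal controls stay bright, try an earlier DNA aliquot.

Leave an empty well or two around strong positives, since even white plates leak slightly, and don't trust yesterday's weak readings.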